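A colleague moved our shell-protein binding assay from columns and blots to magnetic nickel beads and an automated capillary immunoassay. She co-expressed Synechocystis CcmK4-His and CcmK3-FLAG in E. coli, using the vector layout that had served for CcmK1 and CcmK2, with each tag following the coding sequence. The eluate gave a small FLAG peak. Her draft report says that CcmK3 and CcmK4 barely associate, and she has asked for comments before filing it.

The conclusion should wait, because both tags are C-terminal, and that arrangement underreports this pair. CcmK4 tagged at its C-terminus appears to be proteolysed, and less of it is recovered when CcmK3 is present. Tagging both proteins at the same end can also turn a strong partner signal into a weak one. A new detector still measures only what the beads captured.

She should move His to the N-terminus of CcmK4 and leave FLAG on the C-terminus of CcmK3. Alongside it, she should run her original construct and a positive control co-expressing His-tagged and FLAG-tagged CcmK4. She should confirm that each eluate contains intact, abundant bait before comparing peaks. A clear CcmK3 signal below the control is the expected outcome, since much of the bait forms homo-hexamers.

The tag effect is known only from qualitative blots, so this run will show its size on her instrument. For any untested pair, she should co-express all four combinations of tag positions against the same kind of control before adopting a construct.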